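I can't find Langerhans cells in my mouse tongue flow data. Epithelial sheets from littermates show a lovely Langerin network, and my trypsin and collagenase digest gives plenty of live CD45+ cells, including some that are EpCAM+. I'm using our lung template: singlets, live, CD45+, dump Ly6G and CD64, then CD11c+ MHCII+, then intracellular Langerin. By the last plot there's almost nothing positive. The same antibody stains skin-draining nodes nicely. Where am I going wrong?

My best bet is your CD64 dump. Unlike lung conventional dendritic cells, tongue Langerhans cells are CD64-high, so the template probably discards them with the macrophages before you reach Langerin.

You can check in your existing files. Plot EpCAM against Langerin on all live CD45+ singlets, gate the double positives, confirm that they're MHCII+, and see where they fall in each original gate. If they land in the dump, remove CD64 from that channel. If they miss the CD11c gate, widen it, since lung settings may be too strict and trypsin can reduce surface staining.

If you find EpCAM+ MHCII+ cells with no Langerin even without the dump, suspect the staining after digestion. Put node cells through the same enzymes, fixation and permeabilization alongside an undigested aliquot. If the signal drops, shorten the trypsin step, quench with serum and wash thoroughly.

If there are no EpCAM+ MHCII+ cells at all, you're probably not releasing them, and most of your CD45+ cells come from deeper tissue. Peel the epithelium after dispase II (about 2 mg/mL for 30 to 60 minutes at 37°C) and digest it separately, pooling two or three tongues initially.

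For the next run, leave CD64 out of the dump and gate CD45+, MHCII+, then EpCAM+ Langerin+, with ear epidermis as your positive control.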